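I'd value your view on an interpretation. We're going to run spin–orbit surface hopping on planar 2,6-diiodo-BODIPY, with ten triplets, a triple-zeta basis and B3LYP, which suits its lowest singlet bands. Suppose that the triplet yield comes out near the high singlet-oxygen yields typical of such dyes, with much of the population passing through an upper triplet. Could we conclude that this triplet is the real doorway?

Your claim would concern an intermediate, but your checks concern only the start and the finish. A model can get both ends right with the middle misplaced, particularly when the middle involves another type of state. A yield near its ceiling is little help, because any sufficiently fast route produces one.

In your dye, the low ππ* singlets and triplets are almost uncoupled. The strong couplings connect them to iodine lone-pair nπ* states, which belong about 2 eV above S1. Because these are charge-transfer excitations, B3LYP brings them down by over 1 eV, however good its singlet bands are. Mixing grows with the inverse square of the gap, so your doorway could owe its prominence to the functional. How much that changes crossing times is unmeasured, but you couldn't claim the mechanism.

To argue for a route, you need a functional that puts the iodine states at the right height. Calculate about ten singlets and ten triplets with ADC(2), going higher if needed to capture the nπ* states of both iodines and the lowest C–I σ* states. Identify your doorway by its orbitals, since state numbers will change between methods. Exclude functionals that badly underestimate these states, and run the dynamics with one that passes, probably M06-2X or Tamm–Dancoff BHLYP, keeping the strongly coupled singlets as well as triplets. Propose the doorway only if it persists there.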